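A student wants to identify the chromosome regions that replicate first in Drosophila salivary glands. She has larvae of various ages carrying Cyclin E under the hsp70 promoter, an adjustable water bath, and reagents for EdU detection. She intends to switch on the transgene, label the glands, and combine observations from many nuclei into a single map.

**1. The standard approach is to shock at 37 °C and wait until every nucleus labels, but this would blur her map. Why?**

Nuclei begin replicating late and at widely differing times after that treatment. All of them incorporate EdU by two to three hours, yet some have only just begun while others are well advanced. The likely cause is that 37 °C shuts down most transcription, and cells restart it at different times. With a 35 °C pulse, transcription has resumed when heating ends, and entry is compressed into around 20 minutes.

**2. What should she do instead?**

Above all, she should use 35 °C for 30 minutes. She should take third instars on the verge of pupation, since ongoing endocycles in younger animals would mask the induced round. A humid tube with an air supply, holding the larvae beneath the waterline, works for the pulse. Recovery is at room temperature. She can dissect 70 minutes after heating ends for the first starters, or at 90 minutes for virtually complete labeling. She then bathes the glands in PBS with 4 µM EdU for 7–10 minutes and fixes them without delay.

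**3. How can she tell that it worked, and how far can she trust it?**

She should examine glands at 60, 70, 80, 90 and 100 minutes beside unshocked larvae of equal stage, and adopt the earliest time when nearly all patterns are early. These show dim overall signal, several dozen bright spots in puffs and open chromatin, and blank compact bands. Stronger paired stripes come next. Signal restricted to heavy bands and the chromocenter suggests a lingering natural S phase.

The temperature advantage is only qualitatively established, and the schedule comes from SuUR larvae grown at 18 °C, so this check matters. She should also verify her loci in natural early S phases. Beyond about three hours, induced replication seems to stall and is easily confused with natural replication, so late regions require unshocked animals.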